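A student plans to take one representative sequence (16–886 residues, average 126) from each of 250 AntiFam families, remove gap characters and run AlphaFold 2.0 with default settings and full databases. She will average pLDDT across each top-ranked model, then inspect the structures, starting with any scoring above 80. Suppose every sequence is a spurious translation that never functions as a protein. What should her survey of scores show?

Let's start with what pLDDT measures, which is AlphaFold's confidence in the local geometry around each residue. Spurious translations haven't been selected to fold, and any alignments they collect should lack the covariation that comes from protein contacts. We might therefore expect uniformly low scores, with anything above 80 suggesting a real protein.

Now let's put length on the horizontal axis. Her sequences go down to 16 residues, and with a mean of 126 and a tail reaching 886, many must be short. A long chain generally needs extensive, convincing structure to average above 80, which an accidental sequence rarely supplies. A 20-residue peptide needs only one plausible helix. Helical stretches arise readily by chance, and AlphaFold can place their local neighbours confidently without any tertiary core, even if the peptide would be floppy in solution.

Is that enough to matter? As a rough illustration, we can give an 18-residue helix a score of 90 and everything else 40. In a 20-residue sequence the mean is 85, while in a 200-residue sequence it is about 45. The same accident lands on opposite sides of her threshold. Taking the best of five models adds some upward bias too, but usually only a few points, far less than this length effect.

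We should therefore expect mostly low to middling scores, with a clear rise as sequences get shorter and probably a handful above 80, even though every sequence is spurious. Her first inspections will mostly turn up tiny peptides modelled as simple helices, which are no evidence of function or of an AntiFam error. She should plot pLDDT against length and compare it with shuffled sequences matched for length and composition. The result worth pursuing would be a longer sequence, roughly 100 residues or more, well above that baseline, with a compact core and low predicted aligned error between distant segments.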